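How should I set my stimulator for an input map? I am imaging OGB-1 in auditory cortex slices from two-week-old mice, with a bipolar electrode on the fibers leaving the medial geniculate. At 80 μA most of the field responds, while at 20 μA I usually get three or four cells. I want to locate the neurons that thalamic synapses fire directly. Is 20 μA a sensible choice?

**Best answer:** In these slices, network bursts called UP states often ignite at currents too weak for most direct spiking. Your low setting therefore probably misses real targets, while your high setting adds cells fired by the network.

Keep a current that dependably produces UP states in ordinary ACSF, then switch to high-divalent ACSF (about 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate). Collect your map there once a layer 5 electrode shows that the bursts have gone and the early field potential is intact. Evidence for this threshold order is thin, so run your own current series.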